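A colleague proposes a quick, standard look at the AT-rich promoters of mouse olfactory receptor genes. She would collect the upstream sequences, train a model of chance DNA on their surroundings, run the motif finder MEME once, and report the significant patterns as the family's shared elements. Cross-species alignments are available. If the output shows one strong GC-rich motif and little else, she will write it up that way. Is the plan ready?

Matching the background to nearby DNA is customary, but in these promoters it makes MEME miss the genuine homeodomain motif. She should also search against a genome-wide promoter background, which uncovers homeodomain-like motifs. She should then mask the GC-rich motif and TATA boxes, search again, and scan with binding matrices for any known motif still absent. An added AT-rich hit is not necessarily real, so she should repeat its search on a few dinucleotide-preserving shuffles. I would approve reporting it only if it beats those and is more conserved than the rest of the promoter.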